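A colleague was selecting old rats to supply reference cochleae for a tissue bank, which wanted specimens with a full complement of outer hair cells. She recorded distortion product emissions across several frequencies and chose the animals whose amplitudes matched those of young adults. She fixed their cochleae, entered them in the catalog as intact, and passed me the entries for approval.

Withhold the label "intact" until the cells have been counted. Aging mice can produce nearly youthful emissions with over half their outer hair cells missing locally, especially toward the apex. Whether rats conceal as much is uncertain, so check these specimens directly.

Use phalloidin and a hair cell marker on whole mounts, and count over fixed lengths along the whole spiral. Catalog each region's survival as 100 × old density / mean young density, matching strain and position. Describe uncounted specimens only as having maintained emissions.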